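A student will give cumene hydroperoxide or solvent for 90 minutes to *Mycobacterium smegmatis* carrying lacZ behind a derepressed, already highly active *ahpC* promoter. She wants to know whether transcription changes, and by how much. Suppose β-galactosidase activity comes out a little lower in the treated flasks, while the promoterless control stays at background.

**1. Has she shown repression?**

No. In this system, activity dips slightly while lacZ mRNA edges up. Her controls cannot reveal that.

**2. What should she measure?**

She should measure lacZ mRNA by quantitative RT-PCR against a steady reference. With efficient amplification, fold change is 2^(ΔCt control − ΔCt treated), where ΔCt is the lacZ threshold cycle minus the reference's.

**3. When could activity substitute?**

Only when it both survives the same exposure in an extract and tracks lacZ mRNA in intact cells. Here, she should report mRNA.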